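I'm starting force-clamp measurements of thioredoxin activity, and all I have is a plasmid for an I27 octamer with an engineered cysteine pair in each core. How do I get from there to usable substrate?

Express it in E. coli and let the disulfides form by air oxidation. First check the insert length, tag and terminal cysteines. Use a recA-deficient strain such as BLR(DE3) to preserve the repeats, assuming a T7 promoter. Induce at OD600 0.6 with 1 mM IPTG overnight at 25 °C.

Purify by metal affinity if His-tagged, then on Superdex 200 in 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA. Omit reductants and store at 4 °C.

Test on gold at about 170 pN. Oxidized domains give 11 nm steps and reduced ones about 25 nm. If many are reduced, remove the EDTA and try 0.3% hydrogen peroxide with 1 mM CuCl₂ overnight at 4 °C, since buried pairs can resist peroxide alone. Free the terminal cysteines with 20 mM TCEP for 30 minutes on ice, repeat gel filtration and check intact mass for oxidative damage.

Adding 10 µM thioredoxin, 50 nM reductase and 2 mM NADPH should produce additional 13.5 nm steps.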